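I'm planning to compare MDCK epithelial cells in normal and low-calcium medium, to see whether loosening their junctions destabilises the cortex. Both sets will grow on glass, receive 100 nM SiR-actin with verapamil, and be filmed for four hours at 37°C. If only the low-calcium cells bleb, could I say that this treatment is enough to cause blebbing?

Your treatment will only ever be tested in the company of a label that binds the responding structure. Two disturbances that are each tolerated can have a large effect together, so quiet controls don't clear the label. In endothelial cells, an antibody that marks secreted cargo does little to granule fusion by itself, and neither does an actin drug. Combined, they greatly increase fusion between granules, probably because trapped cargo delays membrane retrieval.

For you, the staining mixture could be the antibody and low calcium the drug. You could claim that low calcium causes blebbing in stained cells, but you might be overstating what it does alone. That is a suspicion in MDCK cells, as sensitivity varies between lines.

The grounds for it come from HeLa cells, where SiR-actin can cause blebs and aggregates at 100 nM for six hours, or blebs within an hour with verapamil. I would try the lower-affinity SiR-XActin at 0.5–1 µM, starting two hours before filming. Use no verapamil, and include the probe in both replacement media. Also film solvent-only cells in each medium by transmitted light. If low calcium is sufficient, it should produce blebs there too.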